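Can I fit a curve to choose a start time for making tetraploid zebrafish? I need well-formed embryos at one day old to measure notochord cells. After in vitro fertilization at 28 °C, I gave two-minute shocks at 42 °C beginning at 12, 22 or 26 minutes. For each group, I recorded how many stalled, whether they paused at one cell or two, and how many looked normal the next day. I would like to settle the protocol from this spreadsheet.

Best answer: Your curve would have no data where the peak probably lies. Heat is tolerated poorly while the pronuclei approach each other, and poorly again as mitosis begins. Between the end of fusion and prophase, at around 18 minutes, there is a favorable window only about two minutes wide. Interpolating from 12 to 22 cannot recover it. Your stall columns cannot either, since doubling and staying healthy are separate outcomes.

Use 18 minutes provisionally. To check it, fix unheated embryos at two-minute steps between 10 and 30 minutes, and find the end of fusion with DNA, α-tubulin and γ-tubulin staining. Then split several clutches among starts at 12, 14, 16, 18, 20, 22 and 24 minutes. You may see a smaller recovery near 24, as metaphase approaches.

Collect embryos one division behind at 35–45 and 50–60 minutes, keeping both stall types and rejecting irregular or patchy ones. Rank the times by this quantity:

Yield = (clean stalls / treated) × (normal at one day / clean stalls).

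Confirm 100 chromosomes in spreads. Skip swim bladder scoring, because tetraploids die by about day five whatever the timing.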